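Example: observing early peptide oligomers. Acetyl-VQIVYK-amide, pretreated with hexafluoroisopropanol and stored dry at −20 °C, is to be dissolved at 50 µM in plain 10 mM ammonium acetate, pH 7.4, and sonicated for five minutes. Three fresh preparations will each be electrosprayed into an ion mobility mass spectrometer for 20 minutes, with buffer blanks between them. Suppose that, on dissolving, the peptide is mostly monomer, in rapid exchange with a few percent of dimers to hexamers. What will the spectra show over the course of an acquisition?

I'll start with the peptide in the vial and ask whether it stays soluble. This sequence can form fibrils, which would drain the monomer pool and be largely invisible to the spectrometer. To cause drift, though, they would have to consume a substantial share within about half an hour. Hexafluoroisopropanol pretreatment removes most seeds, the concentration is modest, and there is no heparin and little salt to offset repulsion between the lysines. Sonication could multiply existing fibrils, but there should be few to break. I would expect aggregation to take hours or longer. Some peptide may stick to the tubing, but at 50 µM that should only cause brief initial settling.

Next the peptide enters droplets and becomes ions. Evaporation can create extra clusters, fragile oligomers can shed monomers in transit, and different sizes transmit unequally. These effects could change apparent oligomer abundances severalfold, so intensities are not solution percentages. They stay constant at fixed settings, however, and rapid exchange keeps supplying the same mixture to the needle.

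I therefore expect essentially steady spectra over the 20 minutes, and similar ones from all three preparations. Protonated monomer near m/z 790.5 will dominate, with weak oligomer signals generally declining with size and the largest near the detection limit. Some will overlap, such as the doubly charged dimer at 790.5, and will be distinguished by mobility and isotope spacing. There should be no progressive monomer loss or shift towards larger species, so each acquisition can be averaged as a view of the early mixture.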